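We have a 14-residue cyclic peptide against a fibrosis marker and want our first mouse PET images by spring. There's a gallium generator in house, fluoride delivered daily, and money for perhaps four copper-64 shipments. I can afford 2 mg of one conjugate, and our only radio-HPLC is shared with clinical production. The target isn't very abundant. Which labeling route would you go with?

I'd use gallium-68 with a NODAGA conjugate, attached through a short spacer away from the binding residues. The generator makes practice cheap, and 2 mg covers well over 100 labelings.

Start with 2 to 5 nmol in acetate at pH 4, using the peak eluate fraction, for 10 minutes at 60 °C. Use low-binding tubes or silanized glass and count the emptied vial, since plain glass can keep most of so little peptide if it has hydrophobic residues. Once validated by HPLC, iTLC and cartridge cleanup will cover routine runs. Freeze the conjugate in metal-free aliquots and confirm it still binds.

A scarce target saturates easily, so aim for 3 to 5 MBq on 0.1 to 0.2 nmol per mouse. Image at one hour and include a blocked group.

If background clears slowly, the same conjugate takes copper-64 for imaging at 4 and 24 hours. Choose aluminum fluoride with NOTA instead only if resolving tiny lesions is essential.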